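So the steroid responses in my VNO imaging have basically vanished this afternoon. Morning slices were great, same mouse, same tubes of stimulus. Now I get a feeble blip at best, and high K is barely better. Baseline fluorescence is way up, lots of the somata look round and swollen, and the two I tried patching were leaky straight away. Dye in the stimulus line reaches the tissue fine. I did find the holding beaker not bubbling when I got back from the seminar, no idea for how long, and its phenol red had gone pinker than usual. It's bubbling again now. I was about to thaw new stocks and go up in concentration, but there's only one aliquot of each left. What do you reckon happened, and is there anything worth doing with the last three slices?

Your slices almost certainly deteriorated while the carbogen was off, so leave those aliquots in the freezer. Pinker phenol red means the buffer lost CO2 and went alkaline, and it will have been losing oxygen too. High resting calcium, swollen somata and leaky membranes all fit that injury, and ordinary slice ageing may have added to it. Bad steroid stocks wouldn't explain the poor high K response, and your dye test clears delivery.

Bubbling will restore the pH, but it won't revive swollen, calcium-loaded cells. The last three slices shared that beaker, so I'd expect little, though they're worth one quick check.

1. Move them to fresh ACSF that has been bubbled for 15 to 20 minutes, confirm a pH of about 7.3 to 7.4, and give them 30 minutes at room temperature. Check that the rig reservoir is bubbling too, especially if it shares the gas line.

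2. Test each with a brief pulse of high K. Look a few cell layers below the surface for neurons with a dim baseline and a sharp response that recovers, comparing with this morning at the same imaging settings.

3. If a region passes, try this morning's steroid tubes at the usual concentration. Treat any responses as pilot data, and keep these slices out of your response rates and dose-response curves, since silent cells would be uninterpretable.

4. If high K is still feeble, stop, or use them for patching practice. This morning's data are fine if they were collected before the gas stopped.

Before the next mouse, find out why it stopped by checking the cylinder pressure, regulator, tubing and bubbling stone. Giving the beaker its own needle valve helps, because adjusting another branch can starve it of gas.

Next time, start with high K on a fresh slice, then your usual steroid concentration. Only if high K is strong and the steroids still fail across several fields would I thaw a new aliquot.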